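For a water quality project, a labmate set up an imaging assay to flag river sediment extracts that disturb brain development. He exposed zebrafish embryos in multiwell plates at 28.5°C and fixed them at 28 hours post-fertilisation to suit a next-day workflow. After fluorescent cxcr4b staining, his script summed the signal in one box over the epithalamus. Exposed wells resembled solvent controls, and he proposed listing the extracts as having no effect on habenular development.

Fluorescence in that box comes from every cell expressing cxcr4b, whichever organ it belongs to. At 28 hours, most is supplied by pineal projection neurons on either side of the midline. The habenulae contribute a handful of left-sided cells or nothing. An extract could thus eliminate their progenitors and hardly move the total, so these samples cannot yet be cleared.

The assay needs a later endpoint and separate regions. He should move fixation to around 36 hours, add HuC/D and nuclear channels, and collect optical sections from the dorsal side. The script should exclude an anatomically drawn pineal mask and return left and right habenular values. Thresholding HuC/D will not make that mask, as habenular neurons carry it too.

A plate should pass only when nearly every control embryo has habenular signal, with the retina confirming that staining worked in exposed animals. Because extracts may slow growth, comparisons must be between equivalent stages. Parallel wells stained for brn3a at 48 hours, with the tectum excluded, should confirm each call. Even then, the verdict covers only the dorsal habenula.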